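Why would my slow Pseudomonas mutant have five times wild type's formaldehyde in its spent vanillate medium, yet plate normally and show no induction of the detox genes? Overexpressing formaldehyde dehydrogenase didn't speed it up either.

Most likely the formaldehyde is a symptom of the mutation, and something else limits growth. Normal plating, quiet detox genes and no rescue by the dehydrogenase all argue against poisoning. Spent medium shows what cells release, so the level inside may be normal. Five times a small wild-type value can still be harmless, and Pseudomonas generally tolerates tens of micromolar easily.

My first suspect is a bottleneck further down vanillate catabolism. Demethylation releases formaldehyde and consumes NADH, while the growth carbon comes from protocatechuate, so slow ring breakdown would starve the cells. Next is a cofactor or central metabolic defect that slows both growth and formaldehyde clearance, which extra enzyme wouldn't fix. The mutant might instead lose formaldehyde and useful metabolites too readily, though that is speculative in Pseudomonas. The difference could also reflect sampling: wild type may have finished its vanillate and cleared its formaldehyde while the mutant is still producing it.

The quickest test is to grow both strains on succinate, 4-hydroxybenzoate and vanillate, using about 5 mM of the aromatics. 4-Hydroxybenzoate gives protocatechuate without releasing formaldehyde. Slow growth on both aromatics points to the protocatechuate branch, and slow growth on everything means a general defect. If only vanillate is affected, look at uptake, VanAB and its NADH supply, or sensitivity to vanillate itself, which should ease at a lower concentration.

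Alongside that, add formaldehyde at the concentration you measured to both strains growing on 4-hydroxybenzoate, topping it up as it disappears. If neither slows, toxicity is less likely, though added and internally made formaldehyde can act differently. Include a pulse of about 0.5 mM and check detox transcripts after 15 to 30 minutes. If only wild type responds, the mutant can't induce its defenses, and formaldehyde is back in play, since it can slow growth without killing. In that case, confirm that your overexpressed dehydrogenase is active and actually lowers the level.

For the next vanillate run, compare formaldehyde at equal vanillate consumed, and check for protocatechuate and formate by HPLC. Measure internal formaldehyde too: inoculate densely, bead-beat well-drained pellets, assay cleared lysate with Purpald and normalize to total cell volume, checking that wild type reads above blank. A wild-type level with stable viability would point to release without buildup. If the pattern remains unclear, complement the mutation and sequence the strain to look for a second one.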